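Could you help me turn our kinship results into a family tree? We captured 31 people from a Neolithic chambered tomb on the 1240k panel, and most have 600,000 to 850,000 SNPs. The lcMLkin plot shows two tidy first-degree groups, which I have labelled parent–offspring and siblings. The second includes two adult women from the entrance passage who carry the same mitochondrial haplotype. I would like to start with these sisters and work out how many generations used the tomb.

Before drawing them as sisters, check how they share DNA along their chromosomes, and do the same for every first-degree pair. Your groups depend on k0, the fraction of the genome with no allele identical by descent (IBD). lcMLkin can overestimate it enough to put a mother and daughter among the siblings, even above 500,000 SNPs each. How often this happens, and why, is unsettled, but it could cost you a generation.

1. For pairs in which both exceed about 500,000 SNPs, impute each person separately with GLIMPSE and run ancIBD. Plot each pair's number of segments over 12 cM against their summed length. Parent and child share almost all of the autosomes in a few very long segments, while siblings share about three quarters in more pieces.

2. Using unimputed pseudo-haploid calls, plot mismatches divided by overlapping SNPs along each chromosome. Let b be the average for unrelated pairs in the tomb. Parent and child stay near 0.75b. Siblings have long stretches at b, 0.75b and 0.5b.

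3. Begin with 1 Mb windows. For n SNPs and mismatch rate p, widen them until sqrt(p(1−p)/n) is well below 0.25b. Compare with secure pairs of both types at similar coverage.

4. If the two checks agree, follow them over k0. If they conflict or data are sparse, report a first-degree relationship of unresolved type.

5. Put siblings in one generation, and parent and child in successive ones. Without inbreeding, a daughter is related to her father's family and her mother is not. Death before puberty excludes parenthood, but adult ages give no direction, so leave it open unless relatives settle it.

6. Test the tree against everyone's sharing with everyone else, and inspect runs of homozygosity, since close inbreeding alters these expectations. Then count your generations.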